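A crystallographer would naturally assume that the phosphate in a 14-3-3 protein's binding groove belongs to the peptide deliberately fused to it. Yet I read that the connecting linker can sit there backwards, probably because the kinase supplied to modify the peptide also phosphorylates a linker serine.

My other reading concerned linking amino esters through a sulfamide. Prolonged heating with base makes the bond but can also yield mixed stereoisomers, probably by briefly pulling protons off the stereocentres. A route that never heats the esters with base is preferred.

In both, I see an agent exceeding its brief and making a convincing impostor.

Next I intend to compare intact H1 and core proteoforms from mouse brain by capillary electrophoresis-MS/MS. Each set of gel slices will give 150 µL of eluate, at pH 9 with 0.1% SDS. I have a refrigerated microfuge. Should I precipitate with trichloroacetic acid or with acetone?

My buffer could be just such an agent, promoting chemistry I never requested. With acetone it probably generates condensation products that attach to histones. Those adducts would be my phosphorylated linker or wrong isomer, draining the true peaks and posing as brain biology.

Unlike the crystallographer, I can't edit out the susceptible residues, so I must change the conditions, as the chemist does. Merely going colder or faster won't reliably do it. Acetone precipitation here can give +98 Da satellites and, separately, undetectable H1.

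I'll take the acid, which retains H1 in a redissolvable pellet. That means 50 µL of 100% (w/v) stock per tube, about 25% final, then 30 minutes on ice and a spin. Acetone comes in only as two cold washes of the acidified pellet.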